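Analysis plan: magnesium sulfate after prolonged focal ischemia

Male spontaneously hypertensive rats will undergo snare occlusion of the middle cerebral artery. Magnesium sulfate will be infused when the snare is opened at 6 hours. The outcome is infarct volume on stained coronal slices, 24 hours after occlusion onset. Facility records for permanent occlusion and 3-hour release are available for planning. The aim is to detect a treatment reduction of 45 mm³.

Comparisons. Rats will be randomized to magnesium with 6-hour release, vehicle with 6-hour release, or vehicle with permanent occlusion. Efficacy will be estimated solely from the difference between the two released arms, with a 95 percent confidence interval.

Rationale. Neither archived condition can represent untreated late release. Volumes plateau near the permanent value at 2 to 4 hours, but later reflow can add injury. We provisionally expect released controls to exceed permanent occlusion by about half. Because evidence is limited and inconsistent across laboratories, we will test this by comparing the vehicle arms.

Sample size. Assuming an SD of 45 mm³, 16 × (45/45)² + 1 gives 17 rats per arm before exclusions, for 80 percent power at two-sided 5 percent significance. A pilot will update the SD.

Measurement. Volume will be Σ(contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Swelling will be reported as the contralateral to ipsilateral ratio. Anesthesia and feeding will be matched, glucose recorded before release, and reflow confirmed visually.

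Interpretation. Matching vehicle arms will prompt review of the reflow records. No conclusions about long-term tissue loss will be drawn.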